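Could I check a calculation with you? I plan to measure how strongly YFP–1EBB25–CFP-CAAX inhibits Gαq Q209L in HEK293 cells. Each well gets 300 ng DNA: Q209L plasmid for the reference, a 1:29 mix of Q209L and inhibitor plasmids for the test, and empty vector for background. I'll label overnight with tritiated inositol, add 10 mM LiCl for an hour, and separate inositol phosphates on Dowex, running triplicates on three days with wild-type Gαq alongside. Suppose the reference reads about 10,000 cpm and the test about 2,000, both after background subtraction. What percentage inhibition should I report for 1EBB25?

The arithmetic gives 1 − 2,000/10,000, or 80 percent, but that assumes both wells make the same amount of Gαq. Do they? The reference gets 300 ng of Q209L plasmid, while a 1:29 mix gives the test only 10 ng. That is thirtyfold less activator DNA, and it pushes in the same direction as inhibition.

If the signal scaled with plasmid dose, 10 ng alone would give roughly 330 cpm, well below your test reading. The response probably saturates, so 10 ng might instead give 2,000 cpm, meaning no inhibition, or something much higher, meaning strong inhibition. Neither the empty vector nor wild-type Gαq tells you which, and replicates would just repeat the mismatch.

The reference you need is 10 ng of Q209L plus 290 ng of empty vector, or better, a non-binding version of the inhibitor construct. Blot for Gαq to confirm comparable expression, then calculate 100 × (1 − test/matched reference). Until you have that reference, you can't report a percentage inhibition for 1EBB25.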